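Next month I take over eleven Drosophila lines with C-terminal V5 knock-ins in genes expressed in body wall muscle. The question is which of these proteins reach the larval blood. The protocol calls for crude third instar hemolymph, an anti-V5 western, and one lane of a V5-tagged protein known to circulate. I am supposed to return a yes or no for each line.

There is only one known circulating protein on this gel, and every "no" would rest on it. Its band would tell me that the western worked, but nothing about how often it overlooks a protein that is there.

With GFP tags and anti-GFP, light loads of crude larval hemolymph leave about half or more of known circulating proteins undetected, as a ballpark. V5 is much smaller and uses another antibody, so I can't borrow that rate. I also can't assume that I am safe.

I will get several known hemolymph proteins with C-terminal V5 knock-ins and run them next to an untagged stock. I will use the protocol's load and a several-fold larger one, to see whether more material makes any difference. Then I will count the correctly sized bands that rise above background and compare that fraction with the muscle proteins' at equal load.

If one load shows almost all the controls, I will use it and report blanks as "probably not". If many controls stay blank, I will write "inconclusive" and arrange another assay before any line is dropped.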